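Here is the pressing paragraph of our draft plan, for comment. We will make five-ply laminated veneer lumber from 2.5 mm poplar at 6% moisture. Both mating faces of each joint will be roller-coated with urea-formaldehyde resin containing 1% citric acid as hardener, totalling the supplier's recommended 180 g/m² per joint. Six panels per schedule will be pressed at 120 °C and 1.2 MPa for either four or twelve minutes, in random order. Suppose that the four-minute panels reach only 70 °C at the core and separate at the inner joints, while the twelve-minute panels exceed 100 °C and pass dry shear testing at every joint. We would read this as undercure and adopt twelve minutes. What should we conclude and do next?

Let's see what else those extra eight minutes change, apart from letting the resin cure. The panel spends longer under pressure, loses more water and probably compresses a little more. Could the short panels simply lack contact? They have the same pressure and spread, and they fail specifically at the inner joints, furthest from the platens. Pressure passes through the whole stack at once, whereas heat arrives there last, so the location fits temperature much better.

Steam can also split the middle of a panel when the press opens. But a core at 70 °C cannot generate the pressure for a blow, and the hotter panels are the ones that hold. Moisture driven inwards might slow setting in the short schedule, though that is just another contribution to undercure.

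What about the glue itself? Citric acid lowers the pH as soon as it is mixed in, so the resin could advance while waiting, and dry poplar could draw water out of a thin coat. Yet both schedules share the mix and veneer, the order is random, and every joint passes after twelve minutes. Resin that had already set or starved the joint would hardly be rescued by longer heating. The 180 g/m² is also the total for both faces, so we haven't accidentally doubled the water load.

I would wonder about the opposite problem too, since prolonged heat and acid can degrade urea-formaldehyde bonds. The outer joints get the most heat, however, and they pass. That doesn't establish wet durability, but the paragraph makes no such claim.

Finally, the temperatures make physical sense. The stack is about 12.5 mm thick, its centre needs several minutes to warm, and this resin generally sets far more slowly at 70 °C than near 100 °C. Twelve minutes may be longer than necessary, but we are choosing a working schedule and have not called it the shortest.

So I'm quite sure your reading is right. We should conclude that four minutes leaves the inner glue lines undercured, adopt twelve minutes, and carry on making panels.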